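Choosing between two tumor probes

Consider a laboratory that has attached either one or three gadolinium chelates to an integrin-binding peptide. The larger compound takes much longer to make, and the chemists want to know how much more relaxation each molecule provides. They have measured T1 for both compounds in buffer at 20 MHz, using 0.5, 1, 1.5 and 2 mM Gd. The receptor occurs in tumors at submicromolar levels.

Dividing one fitted slope by the other assumes that both relaxivities survive dilution. Peptide conjugates, however, can self-associate, and the resulting assemblies tumble slowly and relax water more efficiently. If this doubles the monomer's relaxivity while leaving the trimer's unchanged, the trimer's apparent advantage is halved.

Extend both series to cover about two decades, from 0.02 to 2.5 mM Gd, using assayed stocks. Replicate the buffer and the lowest concentrations, where the subtraction is least precise. With T1 in seconds and c in mM Gd, evaluate every sample separately:

r1(c) = [1/T1(c) − 1/T1(buffer)]/c.

Plot the values and their uncertainties against log c. Only a flat plot warrants a single relaxivity. For a rising plot, state the concentration beside each value and take the dilute plateau as representing the free molecule. If no plateau appears, the lowest reliable value is probably an upper bound. Finally, multiply the trimer's dilute value by three and compare it with the monomer's.

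Evidence for such association is limited and indirect, so test each compound. Buffer results alone cannot predict tumor contrast.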